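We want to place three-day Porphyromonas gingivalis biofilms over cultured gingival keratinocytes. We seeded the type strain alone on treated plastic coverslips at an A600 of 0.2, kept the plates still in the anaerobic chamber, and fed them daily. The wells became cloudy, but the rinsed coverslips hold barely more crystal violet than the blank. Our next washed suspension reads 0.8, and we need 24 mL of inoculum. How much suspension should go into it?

Use 0.30 mL, for a final A600 of 0.01. To see why, follow the cells from seeding to staining.

The cells in a well are suspended, loosely settled or firmly attached. Feeding and rinsing remove most of the first two groups, so:

Retained stain = stain in attached biomass + background.

Starting density matters to this reading only through what attaches. Your cloudy wells suggest that growth succeeded, while the pale coverslips suggest that attachment failed. Adding cells would help if attachment rose with inoculum, but with P. gingivalis alone on plastic it can fall or fail altogether. Nutrient exhaustion and loose settling are possible explanations, though the cause is unknown. A start of 0.01 establishes well despite daily feeding, so move downward first.

Dilution conserves cells, which gives:

Stock A600 × stock volume = target A600 × final volume.

The stock volume is therefore 0.01 × 24 mL / 0.8 = 0.30 mL.

1. Pre-reduce brain heart infusion with hemin and menadione for at least 48 hours.
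2. Prepare the stock from a 48-hour anaerobic culture, washed once in PBS and resuspended in that medium.
3. For a stock reading 0.8, mix 0.30 mL with 23.70 mL of medium and cover the coverslips.
4. Incubate anaerobically without shaking for 72 hours, exchanging about three-quarters of the medium daily.
5. Rinse once, gently, with PBS.

Evidence for the inverse trend is thin, and no failure threshold is established. Check it with three independent cultures at 0.003, 0.01, 0.03, 0.1 and 0.3. Choose by retained stain minus that of a medium-only coverslip, and cross-check by species-specific qPCR, which also counts dead cells and extracellular DNA. If wells stay clear and coverslips bare, examine viability and anaerobiosis. Repeat the series whenever strain, medium, surface or duration changes.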